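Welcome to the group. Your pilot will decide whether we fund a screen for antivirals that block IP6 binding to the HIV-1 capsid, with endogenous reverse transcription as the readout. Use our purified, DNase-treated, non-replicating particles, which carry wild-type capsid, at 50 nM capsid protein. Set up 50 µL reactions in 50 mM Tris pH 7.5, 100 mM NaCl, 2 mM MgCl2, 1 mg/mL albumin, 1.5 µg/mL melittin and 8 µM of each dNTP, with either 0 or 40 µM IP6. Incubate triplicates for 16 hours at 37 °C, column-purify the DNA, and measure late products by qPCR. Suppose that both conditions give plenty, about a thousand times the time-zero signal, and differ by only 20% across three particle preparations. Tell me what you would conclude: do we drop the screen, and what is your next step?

A 20% difference is only about a quarter of a qPCR cycle, so this assay has no screening window. But IP6 is well established as a capsid stabiliser, so I need to ask why these particles manage without added IP6.

Could I be amplifying leftover plasmid? That would also be present at time zero, and a thousandfold rise means real synthesis. Could the particles bring enough IP6 to supplement the buffer? Assuming roughly one per hexamer, 50 nM capsid protein supplies about 8 nM, which is negligible once dispersed. Nucleotides can occupy the same pore, but 32 µM in total is well below the millimolar levels at which I would expect them to substitute. A plateau at 16 hours could hide a difference in rate, although cores that fall apart early should also lower the final yield.

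My carryover argument, however, assumed that the virion contents disperse. Melittin makes pores and need not remove the envelope, particularly at this modest dose with albumin available to bind it. The dNTPs could enter while the membrane keeps reverse transcriptase, the genome and a high concentration of unassembled capsid protein together, perhaps with some packaged IP6. Such confinement could support the core, or compensate for its failure, so that added IP6 hardly matters. That would fit abundant product in both arms, and three preparations would simply reproduce it. I haven't shown that this happens, but the pilot cannot exclude it.

I am confident that this result is insufficient to drop the screen, though only moderately confident that the retained envelope explains it. I would hold the funding decision and next compare melittin with envelope removal by Triton X-100, at a typical 0.1%, each with 0 and 40 µM IP6, sampling at 4 hours as well as 16. If exposed cores make late products poorly without IP6 and are strongly rescued by it, I would develop the screen in that format. If they remain indifferent, I would drop this readout.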